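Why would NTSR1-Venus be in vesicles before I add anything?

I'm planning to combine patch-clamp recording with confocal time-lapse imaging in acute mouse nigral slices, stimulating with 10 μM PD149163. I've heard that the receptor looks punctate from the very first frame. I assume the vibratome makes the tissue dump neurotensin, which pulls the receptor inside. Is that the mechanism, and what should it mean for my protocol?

You will indeed see receptor both on the membrane and in internal puncta before stimulation, but the reason has not been pinned down. Peptide release during slicing is one candidate. Other consequences of cutting could be responsible, or the spots could be normal clusters and stores. They persist in slices kept in antagonist, so expect them however you recover the tissue.

What matters most is having a starting count for every slice. A spotty neuron at the end of a recording does not, by itself, demonstrate a drug effect. I would proceed like this:

1. Cut at 250 μm and give the slices 30 minutes in cutting solution at 33 °C.

2. As a first choice, hold them in that solution plus 1 μM SR48692, an NTSR1 antagonist, until they go onto the rig. Your dose of PD149163 produces new puncta in cell bodies and processes even with carryover.

3. Switch to drug-free recording solution and collect a baseline stack.

4. Apply 10 μM PD149163 and image the same volume every 15 minutes for an hour. Run untreated and antagonist-only slices on that schedule too.

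5. Count vesicle-sized spots and subtract each slice's initial value. Agonist-treated slices should pull ahead of controls within roughly half an hour.

6. Between runs, rinse parts that touched antagonist with 70% ethanol followed by water, and replace parts that touched agonist.

The antagonist step has no established edge over normal recovery, and leftover drug could distort the onset you want to align with your recordings. Begin with a pilot in which slices from the same mice recover with or without it, all receive agonist, and before-and-after images are scored blind. Carry it into the recordings if it consistently gives a bigger response, or a lower baseline with no loss of speed or size. If it does neither, patch normally recovered slices.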